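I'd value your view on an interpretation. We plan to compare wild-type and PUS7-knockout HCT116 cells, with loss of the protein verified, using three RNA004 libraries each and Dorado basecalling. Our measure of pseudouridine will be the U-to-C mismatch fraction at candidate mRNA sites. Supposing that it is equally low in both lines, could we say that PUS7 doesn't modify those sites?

Residual enzyme is the obvious worry, and verifying protein loss deals with that.

However, your readout relies on the instrument getting something wrong. If a new version gets it right, positive and negative samples look alike, however different they are.

RNA004 often reads pseudouridine as U where RNA002 would have given C. Your wild type could be almost fully modified and the knockout unmodified, with little mismatch in either, so you could wrongly rule out real substrates. Not every lab sees the same thing, so check a few candidates as synthetic RNAs with and without pseudouridine.

Use Dorado's modification calls, neither demanding mismatch nor adding C reads. Remove variant positions and require 20 classified reads matching the reference. Subtract from each modified fraction the false-positive rate for its 9-mer, measured on unmodified in vitro transcripts with the same settings. Look for sites reaching 20% in wild type and falling in the knockout, and seek independent support, such as chemical mapping, before calling them high confidence.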